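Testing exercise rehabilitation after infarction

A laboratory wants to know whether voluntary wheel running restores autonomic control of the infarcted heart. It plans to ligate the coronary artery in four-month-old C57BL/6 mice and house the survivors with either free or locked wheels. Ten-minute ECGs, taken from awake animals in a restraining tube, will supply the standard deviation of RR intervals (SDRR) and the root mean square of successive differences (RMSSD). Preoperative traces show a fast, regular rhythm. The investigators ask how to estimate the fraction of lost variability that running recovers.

The fast, regular rhythm in restrained C57BL/6 mice is a warning. Their variability is already so low, probably through sympathetic predominance, that even a large infarct may barely reduce it. Running would then have no measurable deficit to repair. C57BL/6 × 129/Sv F1 hybrids begin three to four times higher and lose roughly 60–80% after infarction, finishing near the C57BL/6 level. The design therefore starts with the animal.

1. Obtain F1 hybrids, such as B6129SF1/J, of both sexes at three to six months. Pure 129 mice also have high variability but are prone to ventricular rupture.

2. Expect to lose about half after infarction. Allow 2.5 males or two females per required survivor, adjusted to local losses.

3. Before surgery, record ten-minute ECGs from hybrids and a few C57BL/6 mice, using the intended tube and acclimatisation. Proceed if hybrid variability is severalfold higher, and size the groups from its spread.

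4. Record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). The strain gap should vanish. A fall in RMSSD alone is insufficient, since it roughly halves in both backgrounds.

5. Compare infarcted and sham mice on days 3, 7, 14 and 28. Omit day 1, which surgery and buprenorphine confound.

6. Once a deficit is clear, calculate the recovered fraction from group means as (running infarcted − sedentary infarcted) / (sedentary sham − sedentary infarcted). A denominator near zero makes this meaningless.

7. Do not infer stable autonomic tone from stable heart rate, because intrinsic slowing may offset sympathetic acceleration.

The infarction evidence comes from one laboratory, without shams and with lines differing in Cre transgene dose, and findings elsewhere are mixed. Power for a smaller fall and confirm it locally before starting the exercise arms. Neither habituation nor telemetry is a proven remedy for C57BL/6, and remodelling endpoints may favour a different strain.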